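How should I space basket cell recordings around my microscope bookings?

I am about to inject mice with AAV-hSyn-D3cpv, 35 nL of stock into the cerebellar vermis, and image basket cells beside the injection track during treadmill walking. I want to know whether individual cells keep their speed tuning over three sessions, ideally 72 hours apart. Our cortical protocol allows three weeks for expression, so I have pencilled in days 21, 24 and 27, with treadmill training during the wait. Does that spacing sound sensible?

Best answer: Move the whole series earlier, because those cells may be dead by day 21. They are bright by days 3–4, but their axons later bleb and death follows within 2–4 days. Expect them to be usable until roughly day 6, or day 12 if you give intraperitoneal mannitol (15%, 30 mL/kg) 15 minutes before the virus.

Use mannitol, call injection day 0, and aim to finish by day 10. Your latest start is deadline − (sessions − 1) × spacing, or 10 − 2 × 3 = day 4. That leaves no slack, so I would shorten the spacing to 48 hours and book days 5, 7 and 9. Attach the headplate in an earlier surgery and complete treadmill training before injecting. Allow about three days of recovery afterward.

These dates rest on limited evidence. In a pilot with your batch, take stacks every two to three days from day 3, and put your deadline two to three days before any beading, swelling or cell loss. Repeat the stacks at each session and three days after the last.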